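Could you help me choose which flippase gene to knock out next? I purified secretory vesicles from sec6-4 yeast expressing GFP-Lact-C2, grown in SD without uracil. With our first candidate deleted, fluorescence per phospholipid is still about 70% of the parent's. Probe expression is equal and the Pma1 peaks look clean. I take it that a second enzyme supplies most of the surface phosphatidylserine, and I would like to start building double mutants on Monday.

First establish whether any exposure remains to be explained. Vesicles lacking phosphatidylserine also fluoresce, possibly at two-thirds of the parent's level in SD, although that estimate is tentative.

Repeat the preparation with a probe-expressing sec6-4 cho1Δ strain, growing all three in your SD plus 1 mM ethanolamine. From fluorescence per phospholipid, compute (mutant − cho1Δ) / (parent − cho1Δ) for each independent preparation. A two-thirds background would turn your 70% into roughly 10%. Build double mutants only if the controls separate clearly and your mutant stays reproducibly above cho1Δ.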